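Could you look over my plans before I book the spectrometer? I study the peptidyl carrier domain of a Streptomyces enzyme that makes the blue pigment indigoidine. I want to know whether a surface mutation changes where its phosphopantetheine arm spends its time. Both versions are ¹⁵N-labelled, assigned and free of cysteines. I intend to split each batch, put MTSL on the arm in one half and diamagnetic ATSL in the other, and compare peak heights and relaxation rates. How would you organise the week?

I would keep each batch whole, label it with MTSL, and measure it before and after reduction with ascorbate.

On a mobile arm, even the small change to ATSL can make the cargo stick, probably to the protein surface, in two slowly exchanging states. The peaks you most need may then split while the mass looks perfect. Dividing by a peak with about half the signal makes the ratio about twice too high, so the arm seems farther away. If only one variant did this, you could mistake it for your mutation moving the arm. Nobody can promise that your domain behaves this way, as the evidence is narrow, but reduced MTSL differs from the radical by only one hydrogen.

Follow this schedule for each variant.

On the first day, take an HSQC of the holo protein. Remove all reductant and start a 16-hour reaction with ten equivalents of MTSL at 20 °C.

Next morning, run size exclusion and verify the mass. Acquire everything you need from the radical, including the HSQC and proton R₂ series. Try delays of about 0, 8, 16 and 24 ms, then tune them.

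When that is finished, add five equivalents of ascorbic acid from a 200 mM stock to the tube and allow two hours at 25 °C. DTT and TCEP would cut the label off. Check the pH, wait until the recovered peaks level off, and acquire everything again.

Before analysis, count the reduced peaks against holo and compute Δδ = √(0.5ΔδH² + 0.1ΔδN²). Doubling disqualifies a reference. If docking seems possible, compare the arm's amide ¹⁵N relaxation with holo too.

Finally, subtract reduced R₂ from paramagnetic R₂ and compare the variants' Γ₂ profiles. Read vanished peaks as transient visits within roughly 10 Å, and remember that broadening within about 12 Å of the attachment serine needs no docking.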